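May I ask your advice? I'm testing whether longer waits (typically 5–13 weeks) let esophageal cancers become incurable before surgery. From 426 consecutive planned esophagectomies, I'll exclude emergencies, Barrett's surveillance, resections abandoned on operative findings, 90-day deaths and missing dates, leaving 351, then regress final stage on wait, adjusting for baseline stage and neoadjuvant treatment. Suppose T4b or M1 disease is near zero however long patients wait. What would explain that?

Let's trace where a patient goes if the tumor becomes incurable. If restaging finds it, surgery is cancelled, and they may never enter our list. If the surgeon finds aortic invasion or peritoneal deposits, resection is abandoned, and we exclude them. Completing an esophagectomy practically requires the absence of T4b or M1 disease.

Now we compare sizes. We remove 75 of 426 patients, about 18%. If roughly 3–10% of planned resections are abandoned, that means about 13–43 people, many with exactly our outcome, against perhaps a handful among the remaining 351. Excluding 90-day deaths may remove a few more. Incurability could triple from 3% to 9% with longer waits and our result would still be flat. Adjusting for baseline stage and neoadjuvant treatment cannot restore those cases.

Could the waits simply be harmless? The spread is eight weeks, and with a rough doubling time of two to several months, an untreated tumor could grow appreciably. Few might cross into incurability, but this sample would look the same either way.

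So the near-zero rate is best explained by our selection, and it cannot show that waiting is safe. We should restore abandoned resections and early deaths, and ideally start from everyone listed for curative surgery, including later cancellations. Then we count T4b, M1 or unresectability at restaging, operation or pathology as the outcome, using the scheduled wait for cancelled cases. Our quickest first check is to plot abandonment rate against wait.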